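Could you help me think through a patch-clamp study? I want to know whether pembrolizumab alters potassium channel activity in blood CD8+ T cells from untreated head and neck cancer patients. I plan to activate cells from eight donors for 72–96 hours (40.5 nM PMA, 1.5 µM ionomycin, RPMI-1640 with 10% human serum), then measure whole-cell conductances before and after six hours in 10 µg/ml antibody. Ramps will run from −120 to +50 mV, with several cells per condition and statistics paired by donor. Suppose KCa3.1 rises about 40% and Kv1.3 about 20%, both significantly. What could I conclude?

If I imagine this result turning out to be wrong, the first place I look is the six extra hours in culture, which pairing by donor cannot separate from treatment. Activation increases KCa3.1 expression and cell size, so some drift is plausible. By 72–96 hours, however, most of that rise has happened. Even if conductance were still climbing linearly from zero, six hours would add only about 6–8%. A 40% rise would require doubling roughly every twelve hours, which is unlikely so late. Drift could take a larger share of the Kv1.3 change, but probably not all of it.

An abrupt change in handling could act faster. KCa3.1 responds to calcium and phosphorylation, so washing out PMA and ionomycin only when adding antibody could matter. Nothing in the plan requires that mismatch, though, and whole-cell dialysis with buffered calcium, around 1 µM free, largely removes differences in cytosolic calcium. I would keep the medium the same throughout and normalize to capacitance.

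I also wonder whether the antibody has anything to block without tumor cells. Activated T cells express both PD-1 and PD-L1, so neighboring cells can supply the ligand. A nonspecific immunoglobulin effect seems unlikely, since 10% human serum already provides roughly 1 mg/ml IgG, a hundred times the antibody dose.

I would therefore conclude that pembrolizumab most likely increases both conductances in these patients' activated CD8+ T cells, with the larger and more secure effect on KCa3.1. A parallel six-hour IgG4 control would refine the effect sizes, particularly for Kv1.3, but I would not expect it to erase them. Relief of PD-1 signaling is the likely explanation, although these recordings would not distinguish more channels from greater opening, or establish improved T cell function in patients.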